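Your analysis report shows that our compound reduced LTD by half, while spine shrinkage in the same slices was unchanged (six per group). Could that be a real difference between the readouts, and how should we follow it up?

Yes, it could be real, because LTD and spine shrinkage share a trigger but can be separated downstream. LTD depends on AMPA receptor removal, while shrinkage depends on cofilin and actin remodeling. However, six slices per group makes this only a lead. Spine measurements are noisy, and a halving of shrinkage could easily have been missed.

I would follow it up in this order:

1. Compare the two effects directly in the existing data. Express each as a percentage of its vehicle response, with confidence intervals, and test the treatment by readout interaction, accounting for slices from the same animal. If the shrinkage interval includes a 50% reduction, "unchanged" is too strong.
2. Check that the shrinkage was caused by induction. Bleaching, drift or photodamage would look the same in both groups. Unstimulated slices should stay stable, and 50 µM D-APV should block both readouts if the protocol is NMDA receptor dependent.
3. Apply the compound without induction for the full recording time. A slow rise in baseline transmission can look like reduced LTD. Fiber volley and paired-pulse measurements will help flag changes in excitability or release.
4. Repeat with blinded, interleaved groups, sized from the spine variance. Expect roughly 12 to 15 slices per group from at least six animals. Add a concentration about threefold higher, since shrinkage may just need more inhibition.
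5. If the difference holds, record isolated NMDA receptor currents. Normal currents would point downstream, toward PP1 or AMPA receptor endocytosis. Partial inhibition could reduce LTD while sparing shrinkage, which can occur without ion flow, and MK-801 would be a useful comparator. In juvenile CA1, NMDA-induced shrinkage depends on agonist binding to GluN2B, so it can survive GluN2A inhibitors and allosteric GluN2B inhibitors such as Ro 25-6981. If your compound is of either type, check GluN2B dependence in your preparation with the glutamate-site antagonist conantokin-G (2 µM, from 40 minutes before recording and throughout).

Even within one slice, the electrode and microscope may sample different synapses. If the result stays ambiguous, use glutamate uncaging to measure current and volume at the same spine.

For now, I would report that the compound reduced LTD with no detectable effect on shrinkage, and give both confidence intervals.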